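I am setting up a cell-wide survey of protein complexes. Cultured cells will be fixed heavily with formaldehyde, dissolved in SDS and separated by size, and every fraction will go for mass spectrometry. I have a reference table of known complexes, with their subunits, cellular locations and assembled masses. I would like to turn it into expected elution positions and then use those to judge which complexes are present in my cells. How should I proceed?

Start with the location column of your table. Assembled mass predicts elution in SDS only where fixation has covalently tied the subunits together, and that needs establishing compartment by compartment.

Many cytosolic and membrane complexes survive, including MICOS in the mitochondrial inner membrane. Yet even 6% formaldehyde for 30 minutes can leave the small mitoribosomal subunit and most of matrix-facing Complex I running as monomers. Provisionally assign those two to late fractions, and flag other matrix complexes as uncertain. This pattern has limited support, and too few links is an inferred cause, so check it in your cells.

1. Choose a known complex from every compartment you intend to interpret, and follow each by immunoblot across a formaldehyde series. For the cytosol, most tubulin should exceed dimer size while most GAPDH remains no larger than a tetramer. Those two say nothing about organelles.
2. Solubilize in 4% SDS without exceeding 37 °C. Separate in 0.2% SDS on a 1,000 Å column, which spans about 8 kDa to 2 MDa, with standards run under the same conditions. Save the 95 °C reversal for the collected fractions.
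3. For each peak, compute apparent mass divided by monomer mass. Suspect dissociation when a complex's subunits all give about one. Before predicting interactions, remove void peaks and those with ratios up to about two.
4. Score each complex by the median Pearson correlation over all pairs of subunit profiles. Inspect position too, because similarly sized monomers travel together. Broad or unexpectedly early peaks may reflect captured clients or nucleic acids.
5. Separate a native extract for comparison. If a complex holds together only there, the likely explanation is inadequate crosslinking, and you should not report it as absent from the cells.

Use the native profiles for those complexes. Whether another dose or an NHS-diazirine crosslinker would rescue them remains untested.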